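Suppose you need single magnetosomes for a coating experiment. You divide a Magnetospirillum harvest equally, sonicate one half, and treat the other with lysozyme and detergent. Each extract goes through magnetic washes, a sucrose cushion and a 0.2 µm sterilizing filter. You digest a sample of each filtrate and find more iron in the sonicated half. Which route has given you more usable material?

Recall when iron misleads us. Unbroken cells are magnetic, so they can follow the product through washes and sucrose, and only about 25–45% of their iron may be magnetite. Leave a tenth of them intact and you can overstate free magnetosomes by a quarter or more.

But look at what we digested. It had passed through a sterilizing filter, which holds these bacteria back, so whole cells contribute nothing here. Subtract your blank, multiply concentration by filtrate volume, and compare as usual. If the gap exceeds replicate scatter, sonication delivered more.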